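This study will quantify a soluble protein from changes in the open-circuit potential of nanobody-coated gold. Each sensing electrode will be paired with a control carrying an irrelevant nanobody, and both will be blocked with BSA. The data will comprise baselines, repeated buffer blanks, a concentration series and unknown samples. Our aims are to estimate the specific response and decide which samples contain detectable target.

**Preparation.** All sensing and control electrodes will be conditioned overnight at 4 °C in 10 nM lysozyme in 1× PBS. BSA-blocked controls can otherwise rise in potential after touching proteins that subsequently wash off. Protein-free blanks miss this rise, and subtracting it inflates a negative binding response or masks a positive one.

**Acceptance.** Because support for conditioning is limited to one surface chemistry and a few proteins, spare treated and untreated controls will receive the entire concentration series and analyte-free matrix. Treated controls must remain within blank variability. Sensing electrodes must retain their target response and will also be challenged with unrelated proteins. Conditioning may be dropped if untreated controls pass.

**Estimation.** Each electrode's change from baseline will be plotted separately. We will calculate ΔE(sensing) − ΔE(control) only after confirming that the concentration dependence belongs to the sensing electrode.

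**Detection.** The threshold will lie three standard deviations beyond the mean of protein-exposed controls, in the binding direction. Unknowns that still move their control will be flagged.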